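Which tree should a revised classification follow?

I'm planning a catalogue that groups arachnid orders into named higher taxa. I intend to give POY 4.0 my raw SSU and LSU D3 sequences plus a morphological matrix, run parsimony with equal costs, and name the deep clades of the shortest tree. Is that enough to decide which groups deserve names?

Best answer: With raw sequences, another morphological matrix could change your alignment and erase a group you had just named. Align to secondary structure first, load confident sites as prealigned, and give POY each ambiguous region as a separate unaligned fragment. Keep equal costs, count gaps as a fifth state, and weight morphology at one.

Taken as a whole, this approach makes ordinal relationships more consistent between matrices, though consistency doesn't prove them right. Base your catalogue on the constrained combined tree, and leave unnamed any clade that a second matrix overturns.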